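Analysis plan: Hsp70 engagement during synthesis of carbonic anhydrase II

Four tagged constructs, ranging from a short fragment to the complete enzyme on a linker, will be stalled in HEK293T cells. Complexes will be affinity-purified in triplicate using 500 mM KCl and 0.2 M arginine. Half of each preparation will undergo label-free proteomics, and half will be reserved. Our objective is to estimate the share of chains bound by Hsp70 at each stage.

Recovered Hsp70 will not be assumed to be a lower bound, because washing may create ribosomal binding sites by removing the 40S.

We will normalise iBAQ values to the large-subunit mean, assess 40S loss and eIF6 recovery, and compare Hsp70 across lengths. Reserved material will be buffer-exchanged, crosslinked and searched against all components.

Length dependence plus chain crosslinks will count as engagement. Flat occupancy with exclusively ribosomal links will be classed as probable background, provided the chain crosslinks elsewhere. Since missing links are inconclusive, that outcome will prompt gentler purification.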